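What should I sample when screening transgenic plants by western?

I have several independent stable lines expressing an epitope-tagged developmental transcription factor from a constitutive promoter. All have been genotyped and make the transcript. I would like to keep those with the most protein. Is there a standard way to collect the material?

Most people blot a leaf, but leaves can degrade a transcription factor so effectively that good lines look negative. Sample the organ and stage where the native gene is most active, since the protein may accumulate there. This is not established for every factor, so first compare that organ with leaves, including nontransgenic controls, and then screen stage-matched plants in whichever works. Follow up blanks by exposing the line's living leaf protoplasts to 50 µM MG132 or DMSO for zero, two and four hours. A band unique to MG132 suggests proteasomal breakdown.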